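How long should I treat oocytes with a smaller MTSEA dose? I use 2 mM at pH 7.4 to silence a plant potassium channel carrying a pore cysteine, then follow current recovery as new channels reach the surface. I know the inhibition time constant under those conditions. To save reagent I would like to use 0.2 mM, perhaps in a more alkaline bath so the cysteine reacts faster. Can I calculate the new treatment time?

Measure inhibition at two widely spaced doses, say 2 and 0.1 mM, at each pH you are considering. One time constant cannot reveal whether you are near saturation, where slow cysteine exposure seems to set the pace. There, tenfold dilution might cost only half your speed, and alkali may buy nothing despite making more thiolate.

Regress the time constants on reciprocal concentration with an intercept, trying charged and neutral MTSEA separately. Use whichever gives a single rising line to predict your time constant, then treat for five times that. Evidence for saturation is sparse, so confirm that inhibition plateaus.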